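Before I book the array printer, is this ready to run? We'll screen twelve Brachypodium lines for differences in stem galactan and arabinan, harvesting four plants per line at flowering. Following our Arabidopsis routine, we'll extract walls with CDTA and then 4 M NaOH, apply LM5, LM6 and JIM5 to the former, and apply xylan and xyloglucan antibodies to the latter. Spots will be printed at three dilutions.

Along with the recipe, you are transferring a map of which polymer lands in which tube. The recipe travels easily between species, but the map may not, because different walls release the same kind of polymer at different steps. Anything that moves to a step where you aren't looking drops out of the results without warning.

In Brachypodium, galactan and arabinan signals peak in NaOH, which your LM5 and LM6 will never touch. You would rank the lines on the lesser part of the signal, and a line with a large change in its alkali-released pectin could pass as ordinary.

So revise the layout before booking. A pectin antibody shouldn't be left off the alkali extract because most flowering plants release pectin earlier, or because you expect de-esterification to erase its target. In spikemosses, all three of your pectin epitopes come out predominantly in NaOH, and JIM5 still binds after the 4 M treatment. That doesn't tell us where your grass's JIM5 signal lies, so check it.

Run LM5 and LM6 on both extracts throughout. Pilot JIM5, LM19 for unesterified homogalacturonan, and the hemicellulose antibodies on both as well. Read unsaturated dilutions matched for starting wall mass, and remove only those pairings that repeatedly contribute next to nothing.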